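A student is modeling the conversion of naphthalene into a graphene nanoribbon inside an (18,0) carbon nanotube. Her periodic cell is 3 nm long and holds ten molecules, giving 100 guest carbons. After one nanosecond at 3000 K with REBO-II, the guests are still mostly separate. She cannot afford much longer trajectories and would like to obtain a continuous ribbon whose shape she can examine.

**Question 1. What prevents fusion, and why is the most forceful remedy unsuitable?**

Hydrogen remains bonded to the carbons that need to join. She can confirm this by rerunning without hydrogen and seeing whether extended fused rings develop. Extra heat would destabilize the tube, so weakening C–H bonds is the practical route. Yet hydrogen also terminates the ribbon's edges and keeps it flat. Cutting the 4.53 eV bond by 1 eV or more will probably favor cages or the beginnings of an inner tube. She should aim for only 3.7–4.0 eV.

**Question 2. How should she set up the next run?**

She should increase the attractive C–H exponent β from 1.4344 to 1.54 Å⁻¹, giving about 3.8 eV, and leave every hydrogen available to reattach. Any other edit must be checked against the well depth of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr), evaluated with C–H parameters. For example, lowering B by 20% leaves just 3.2 eV.

Her loading of about 33 carbons per nanometer is suitable. The tube should be flexible, with Lennard-Jones interactions between wall and guest carbons (ε = 0.00284 eV, σ = 3.4 Å). Using NVT dynamics, a 0.1 fs step and 0.01 ps damping, she should ramp at 100 K/ps to 3000 K, hold for 1 ns and minimize.

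**Question 3. How does she select the final exponent?**

She should test every 0.01 from 1.50 to 1.57, because only one or two values may work. Cages contain hexagons too, so a high hexagon count must coincide with flatness. Guest atoms should average about 0.6–0.8 Å from their best-fit plane, and roughly 30 hydrogens should remain on her 100 carbons. Persistent hydrogen-rich fragments call for a larger β, and bare, closing sheets call for a smaller one. Packing sensitivity is unknown, so she should repeat with fresh arrangements. Even a good ribbon establishes no real rate or mechanism, because the model is tuned to that product and omits catalysts.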